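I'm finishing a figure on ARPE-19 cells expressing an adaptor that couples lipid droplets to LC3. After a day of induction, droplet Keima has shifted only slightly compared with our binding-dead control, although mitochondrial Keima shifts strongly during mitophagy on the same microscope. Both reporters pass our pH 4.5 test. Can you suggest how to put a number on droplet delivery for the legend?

A quick count could label substantial delivery as slight. Lipid cargo can weaken the acidification Keima needs, particularly after induction, and clamping bypasses that problem. The evidence is still narrow, so test it directly. In both groups, use a lipid stain and tagged LAMP1 to establish three-dimensional enclosure. With one cutoff, obtain positive fractions for enclosed (s), free (b), and total (p) droplets. Quote (p − b)/(s − b), or the enclosed fraction if s barely exceeds b. Finally, measure surface LAMP1 and triglyceride release. If both rise, suspect exocytosis and label your number "currently in lysosomes."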